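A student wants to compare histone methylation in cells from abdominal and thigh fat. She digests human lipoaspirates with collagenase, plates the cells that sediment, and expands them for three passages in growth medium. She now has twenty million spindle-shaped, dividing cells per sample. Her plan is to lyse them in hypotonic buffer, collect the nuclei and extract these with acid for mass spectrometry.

**1. When does collecting nuclei first waste histones from fat samples?**

It does so with mature white adipocytes, which are almost entirely oil. Half or more of their histone can be lost, and there is little cytoplasm to remove in return. Such cells are better homogenized whole in 0.33 M sulfuric acid, with the oil taken off afterwards.

**2. Does that concern apply to her samples?**

It does not. Mature adipocytes float, whereas she cultured the cells that sank and never differentiated them. These stromal cells have no large fat droplet, their nuclei pellet readily, and their cytoplasm contains plenty of protein worth removing. Putting them straight into acid would carry more nonhistone protein into the extract.

**3. How should she proceed?**

She should follow her plan. She lyses the cells in cold hypotonic buffer with inhibitors for 30 minutes, pellets the nuclei, and rotates them in 0.2 M sulfuric acid for 2 hours at 4°C. After clearing at 16,000 × g for 10 minutes, she precipitates the supernatant with trichloroacetic acid and washes the pellet with cold acetone.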